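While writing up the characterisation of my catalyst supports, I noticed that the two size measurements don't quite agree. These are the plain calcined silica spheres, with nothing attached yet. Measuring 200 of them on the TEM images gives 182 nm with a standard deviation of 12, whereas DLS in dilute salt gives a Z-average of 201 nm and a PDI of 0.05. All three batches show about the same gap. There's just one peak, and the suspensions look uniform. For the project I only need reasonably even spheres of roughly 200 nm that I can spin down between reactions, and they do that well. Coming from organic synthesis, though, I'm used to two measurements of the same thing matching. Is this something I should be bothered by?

No, that is good agreement for these two methods, and a gap of about 10% is normal for silica spheres.

They measure slightly different things. TEM gives a number average of dry particles, whereas DLS gives the diameter inferred from diffusion in liquid, including the thin layer that moves with each sphere. DLS is also weighted by scattered intensity, so the larger spheres and the occasional doublet count disproportionately. Both effects push its figure upwards. A PDI of 0.05, a single peak and the same offset in three batches all indicate a uniform, reproducible preparation.

Report both, for example: "The spheres had a diameter of 182 ± 12 nm by TEM (mean ± SD, n = 200) and a Z-average hydrodynamic diameter of 201 nm by DLS (PDI 0.05)." Add the salt concentration and measurement temperature, and carry on using them.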